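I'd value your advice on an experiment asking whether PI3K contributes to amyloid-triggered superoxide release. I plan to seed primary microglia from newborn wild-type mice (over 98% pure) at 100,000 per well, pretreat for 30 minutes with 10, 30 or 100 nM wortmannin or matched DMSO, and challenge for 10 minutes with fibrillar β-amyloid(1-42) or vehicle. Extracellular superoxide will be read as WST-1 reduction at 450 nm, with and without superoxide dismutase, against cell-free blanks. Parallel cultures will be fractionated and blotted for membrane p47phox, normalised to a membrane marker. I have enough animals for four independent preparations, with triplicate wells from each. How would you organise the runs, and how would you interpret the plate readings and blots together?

My first thought is whether wortmannin could lower the signal just by killing cells. That would require substantial death within 40 minutes at 100 nM or less. These are ordinary PI3K-inhibiting doses, and death from lost survival signalling generally takes hours, so toxicity isn't a credible explanation here.

The preparation is your replicate, so I'd run every condition on each one, with equal DMSO, randomised well positions and freshly diluted wortmannin. Subtract the blanks, average the triplicates, and take the difference with and without dismutase as superoxide. Then subtract the matching vehicle challenge at each inhibitor dose. Analyse those amyloid responses with preparation as a block, comparing each dose with DMSO and showing all four sets of points.

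Harvest the parallel cultures at the same ten minutes, keeping each preparation on one blot. Amyloid should raise both superoxide and normalised membrane p47phox. If superoxide falls while p47phox recruitment persists, that points to PI3K acting on another step, such as Rac activation. If neither falls despite a clear amyloid response, you have no evidence of a PI3K requirement under these conditions.

If both fall with dose, particularly by 10 to 30 nM, conclude that PI3K contributes to amyloid-triggered superoxide release, most likely by promoting assembly of NADPH oxidase at the membrane.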